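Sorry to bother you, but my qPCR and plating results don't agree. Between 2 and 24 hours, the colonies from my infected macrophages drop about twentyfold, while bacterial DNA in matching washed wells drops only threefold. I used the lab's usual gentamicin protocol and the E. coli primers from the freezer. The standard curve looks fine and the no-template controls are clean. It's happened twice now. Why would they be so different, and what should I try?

Your results are probably both right. Plating counts bacteria that can still grow, while qPCR also detects DNA from dead ones, which macrophages degrade much more slowly than they kill. A twentyfold fall in colonies with a threefold fall in DNA is quite plausible, and getting it twice is reassuring.

These are the explanations I'd consider, likeliest first:

1. DNA is persisting from killed bacteria. To test this, infect parallel wells with an equal number of heat-killed bacteria and run qPCR at 2 and 24 hours. If that signal also falls only a few fold, slow DNA clearance is enough to explain the gap.

2. Background is flattening the qPCR drop. Clean no-template controls don't cover extraction contaminants or amplification from macrophage DNA, so add uninfected wells and an extraction blank. Your samples should come up at least five cycles earlier. Find out what the freezer primers target, as broad 16S primers are prone to background, and switch to an E. coli target such as uidA if necessary.

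3. Plating is missing some survivors. Bacteria stressed for 24 hours may be clumped or sensitive to detergent. Wash off the gentamicin thoroughly, lyse in 0.1% Triton X-100 for five to ten minutes, pipette well and plate promptly on nonselective agar. Recount after a second day for slow colonies.

I'd do one more run with the heat-killed and uninfected controls, splitting each lysate between plating and DNA extraction so the measurements come from the same cells. Also check that your protocol lowers gentamicin to about 10 to 20 µg/mL after the first hour, since a high overnight dose can add to intracellular killing.

If the controls behave, report colonies as your survival measure and qPCR as total bacterial DNA. Should you need a molecular estimate of viability, propidium monoazide treatment before extraction suppresses signal from membrane-damaged bacteria, but it takes optimising and you probably won't need it.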